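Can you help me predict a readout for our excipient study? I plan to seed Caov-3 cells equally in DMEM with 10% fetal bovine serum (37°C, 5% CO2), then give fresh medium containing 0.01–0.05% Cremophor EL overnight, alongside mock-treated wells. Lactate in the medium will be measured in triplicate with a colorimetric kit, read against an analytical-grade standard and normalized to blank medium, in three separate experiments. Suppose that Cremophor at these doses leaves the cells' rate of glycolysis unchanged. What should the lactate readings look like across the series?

I think of the final lactate concentration as what the fresh medium already contained plus what the cells released overnight. With equal seeding, volume and time, and unchanged glycolysis per cell, those contributions should match across the wells.

Because Cremophor is a surfactant, I wonder whether it could make membranes leaky or reduce the number of living cells. These doses are roughly 0.1–0.5 mg/mL, around or above the onset of micelle formation, but Cremophor is a mild nonionic surfactant, and 10% serum further cushions its effects. Leakage itself would add little, since the cells occupy a tiny fraction of the culture volume and already export lactate continuously. To lower lactate production by 20%, the treatment would need to reduce the average living population by about that much over the night. That seems unlikely at these doses, and a slight slowing of growth would barely register over so short an exposure.

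I also consider the lactate supplied by serum, roughly 1–2 mM in the complete medium. It is the same in every well, so it cannot create a dose trend, and the blank accounts for it provided that it is the same serum-containing medium. A reasonably dense culture should add a clearly measurable amount overnight.

I would therefore expect a flat series, with every dose from 0.01% to 0.05% reading about the same as the mock-treated wells, within assay scatter. All wells containing cells should sit above blank medium by a similar amount. Expressed as a ratio to the blank, they will share a value above one that depends on cell density and medium volume, and expressed relative to mock, they should all be close to 100%.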